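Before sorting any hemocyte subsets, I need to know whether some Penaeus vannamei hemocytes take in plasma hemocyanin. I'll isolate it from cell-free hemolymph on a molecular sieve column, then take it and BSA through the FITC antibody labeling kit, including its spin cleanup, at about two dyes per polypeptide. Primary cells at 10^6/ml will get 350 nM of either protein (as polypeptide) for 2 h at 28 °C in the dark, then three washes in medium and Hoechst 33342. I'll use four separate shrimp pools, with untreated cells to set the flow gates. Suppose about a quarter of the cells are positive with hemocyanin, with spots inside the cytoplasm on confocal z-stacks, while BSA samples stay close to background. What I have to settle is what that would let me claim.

I picture a hemocyte leaving plasma rich in hemocyanin, being washed, and settling in medium at a comfortable 28 °C. Handling may make it spread or degranulate, and some cells may die and admit protein passively. Could that account for a quarter of the population? The cells given BSA go through the same handling, so leaky or indiscriminately drinking cells should light up there too. Dead cells would also tend to stain diffusely. Activation might change the percentage, but it is a poor explanation for the contrast.

Next the cell meets labelled protein, and I wonder whether it is responding to the fluorescein. Heavy labelling can make proteins attractive to scavenger receptors, but two dyes per polypeptide is modest. BSA carries the same load and has had the same cleanup, so dye-driven uptake or leftover free FITC should appear in both samples. A hemocyanin hexamer does carry more dyes per particle, but matching by polypeptide makes the total dye offered about equal. An artefact would need labelling to alter hemocyanin selectively and substantially, which seems unlikely.

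Over two hours, bound protein can enter endosomes, and the washes then remove what is free. Some may remain on the surface and contribute to the flow signal, but spots within the cytoplasm on z-stacks show real entry. Acidic compartments dim fluorescein, which would tend to make me undercount uptake.

With that result across four pools, I could claim that a subset of primary P. vannamei hemocytes internalizes plasma-derived hemocyanin in vitro, in preference to BSA, with about a quarter scoring positive under these conditions. That is enough to justify sorting. It would not yet identify a receptor, establish a stable cell type, or give the fraction doing this in the animal, where hemocyanin is far more concentrated.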